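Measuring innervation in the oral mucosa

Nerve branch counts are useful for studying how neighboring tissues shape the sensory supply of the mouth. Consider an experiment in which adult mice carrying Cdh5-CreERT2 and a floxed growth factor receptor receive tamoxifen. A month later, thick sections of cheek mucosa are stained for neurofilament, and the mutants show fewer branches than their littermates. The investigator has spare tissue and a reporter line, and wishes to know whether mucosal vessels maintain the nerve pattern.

A knockout implicates every cell type in which the gene was lost. In mouse dorsal skin, Cdh5-CreERT2 recombines both endothelium and perineurium, the VE-cadherin-expressing sheath of nerve bundles, and receptor loss in that sheath can alter branching. The functional evidence is limited to one receptor in young skin, so the mucosa needs its own tests.

Begin by inducing reporter mice on the experimental schedule. In single confocal planes, look for labeled, CD31-negative tubes enclosing neurofilament-positive axons. Choose thick bundles, since fine branches usually lack this sheath. Then sort reporter-positive cells and test receptor expression and loss in those expressing Krt19, Slc2a1, Itgb4 and Perp without Pecam1. Concern recedes if the labeled non-endothelial cells never express the gene or retain it.

Otherwise, the deciding experiment is deletion with a second driver. A vascular conclusion requires one shown to spare perineurium. Krt19-CreERT offers the converse test, but its mucosal labeling, including epithelium, must be mapped, and sparse deletion can conceal an effect. Until the candidates are separated, assign the phenotype to Cdh5-expressing cells.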